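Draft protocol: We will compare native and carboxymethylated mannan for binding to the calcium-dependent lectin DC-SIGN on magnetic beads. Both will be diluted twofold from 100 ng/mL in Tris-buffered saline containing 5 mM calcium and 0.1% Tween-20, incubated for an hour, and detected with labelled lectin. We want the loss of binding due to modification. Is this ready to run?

Comments: A parent and its derivative get a single cofactor concentration. Modification can shift a requirement, making the derivative seem incapable when it is merely undersupplied. Bacterial mutants can similarly appear to lose indole's protection against antibiotics when they just need another dose. Here, calcium might inflate the loss attributed to carboxymethylation.

With human mannan-binding lectin, 5 mM can undervalue carboxylated mannan despite a huge calcium surplus, and 30 mM or more gives partial recovery. Your pair may differ, so check it.

1. Titrate both polymers at 5, 30 and 100 mM calcium, including washes and detection.
2. Compare the concentrations giving equal unsaturated, blank-corrected signals.
3. If their ratio is constant, keep 5 mM. If it narrows, compare at its plateau and report every level.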